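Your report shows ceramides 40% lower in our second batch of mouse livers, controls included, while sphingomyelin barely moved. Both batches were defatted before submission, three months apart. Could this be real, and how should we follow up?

It is more likely a processing effect than biology. Ceramides are much less polar than sphingomyelin, so a slightly different defatting can remove them while leaving sphingomyelin behind. If yours was a hexane/methanol partition, suspect the water in the methanol first: a few percentage points more can push enough ceramide into the hexane to explain a drop this large. Calibration drift comes next, followed by real differences in fasting, diet or collection time.

I would follow up in this order:

1. Compare the defatting records for solvent, water content, temperature and number of washes. A parallel fall in diacylglycerols points to the wash. Hexane can take short and long ceramides alike, so an even loss across species does not rule it out. Standards added after defatting cannot reveal this loss.
2. Have retained extracts from both batches rerun together with fresh calibrants. If the gap closes, the measurement was responsible.
3. For the deciding test, extract untreated frozen liver from about five controls per batch on one day, adding labeled ceramide and sphingomyelin standards first. Skip defatting if possible, or analyze the washes too. If the gap persists, examine animal handling, time to freezing and storage.

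If no tissue remains, compare each group with its own batch's controls and include batch in the statistical model. Avoid simply scaling up by a correction factor, since losses may vary between samples and with liver fat content.

For future submissions, add standards before defatting and carry an aliquot of one pooled liver homogenate through every batch. For a hexane/methanol partition, dry the extract fully and measure the water accurately. Start at 2%, checking triglyceride removal and ceramide recovery on that pool.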